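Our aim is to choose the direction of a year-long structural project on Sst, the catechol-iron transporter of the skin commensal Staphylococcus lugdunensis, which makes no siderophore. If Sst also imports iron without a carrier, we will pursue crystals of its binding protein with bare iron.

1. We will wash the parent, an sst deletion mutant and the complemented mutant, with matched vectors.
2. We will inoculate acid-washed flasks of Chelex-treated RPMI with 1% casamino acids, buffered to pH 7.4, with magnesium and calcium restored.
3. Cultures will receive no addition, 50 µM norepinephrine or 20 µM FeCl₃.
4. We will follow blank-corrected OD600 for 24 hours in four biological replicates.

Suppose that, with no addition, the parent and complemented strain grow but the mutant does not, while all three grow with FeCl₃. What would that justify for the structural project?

The cultures with no addition would be growing on trace iron that survived Chelex treatment, and I need to know what form that iron takes. At pH 7.4 in air, very little ferric iron stays free. It will hydrolyse, associate with phosphate or bind whatever organic ligands are present, and RPMI with casamino acids offers plenty. Adding no carrier therefore does not establish that none is there.

Some explanations I can set aside. Complementation and matched vectors make a secondary mutation or vector burden unlikely. Growth with FeCl₃ argues against a generally sick mutant, although at 20 µM other uptake systems could supply it, so that rescue says nothing about what Sst binds. Washing should remove most ligands carried over from the starter culture. I would thus be fairly sure that Sst helps these cells obtain scarce iron.

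But washing cannot remove ligands supplied by the medium or formed during the incubation, and Chelex removes metals while leaving most small organic molecules behind. Casamino acids are an incompletely defined hydrolysate, and both they and RPMI supply tyrosine, which can oxidise to the catechol DOPA. That could happen during manufacture, storage or 24 hours of aerated culture. The cells could also release metabolites that bind iron without being true siderophores. I cannot say that any of these is present in a useful amount, but the iron requirement is tiny, and a carrier might be reused. A trace of catechol would give exactly the proposed pattern through the known activity of Sst. The norepinephrine arm would confirm that activity without excluding it from the other flasks.

More replicates would not separate these readings, because each would contain the same ingredients. The more direct question for crystallography is whether the binding protein holds iron by itself, and the protein has to be purified for that project anyway.

I would not commit the year to bare iron on this growth result. I would first test binding with purified protein, checked to be free of copurified ligand, in a simple buffer with iron kept dilute enough to limit precipitation and iron with norepinephrine as the positive control. Only specific, saturable binding without catechol would persuade me to pursue those crystals.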